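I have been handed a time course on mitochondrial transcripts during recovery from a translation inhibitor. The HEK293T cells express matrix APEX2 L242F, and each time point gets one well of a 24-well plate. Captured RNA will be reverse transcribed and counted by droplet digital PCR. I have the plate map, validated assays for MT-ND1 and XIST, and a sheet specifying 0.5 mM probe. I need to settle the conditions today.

My counts will come from RNA that was tagged and captured, so sparse tagging starves even a sensitive instrument. The sheet's dose is inherited from protein work. I will load 5 mM biotin-aniline for 30 minutes at 37°C, which cells tolerate well, give 1 mM peroxide for 10 seconds, then quench and extract. That much biotin-phenol would pull in distant RNA. My own gain is unmeasured, so I will first try both aniline doses and adopt the higher if MT-ND1 recovery climbs without falling relative to XIST.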